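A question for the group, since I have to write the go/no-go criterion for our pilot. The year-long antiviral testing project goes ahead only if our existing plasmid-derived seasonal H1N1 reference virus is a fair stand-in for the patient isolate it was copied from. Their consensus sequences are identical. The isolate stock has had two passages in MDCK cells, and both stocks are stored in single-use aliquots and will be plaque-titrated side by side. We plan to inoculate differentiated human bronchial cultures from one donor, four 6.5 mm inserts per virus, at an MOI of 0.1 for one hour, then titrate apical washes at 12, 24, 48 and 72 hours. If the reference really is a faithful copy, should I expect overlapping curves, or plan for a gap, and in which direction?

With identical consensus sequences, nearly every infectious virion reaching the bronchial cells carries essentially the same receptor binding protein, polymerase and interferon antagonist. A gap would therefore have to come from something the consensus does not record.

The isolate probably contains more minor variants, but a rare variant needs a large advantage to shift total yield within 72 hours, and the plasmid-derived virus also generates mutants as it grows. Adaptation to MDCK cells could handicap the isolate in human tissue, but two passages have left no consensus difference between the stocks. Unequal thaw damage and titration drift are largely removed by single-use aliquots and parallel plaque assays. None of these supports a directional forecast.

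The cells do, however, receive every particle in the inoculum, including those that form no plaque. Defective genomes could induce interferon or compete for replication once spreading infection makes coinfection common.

An MOI of 0.1 counts only plaque formers, so it leaves the exposure to those other particles unknown. With one defective particle per plaque former, about 10% of cells would receive one at the outset, and with ten, about 63% would. These ratios are only illustrations, but at 0.001 both figures fall to about 1% or less. The planned dose is thus much more sensitive to a property that has been measured in neither stock.

No calculation reveals which stock is worse, or whether two passages are enough to matter. Limited experimental evidence suggests that a briefly passaged isolate can underperform its rescued copy at 0.1 and still overlap with it at 0.001. That need not hold for every isolate, and defective particles remain the presumed cause.

The criterion should anticipate that the isolate may yield less. Test four inserts per virus at each of 0.001 and 0.1, verifying that the dilute inoculum takes in every insert. Declare go if the curves at 0.001 agree within a preset tolerance, such as half a log in mean titre over 24 to 72 hours. A shortfall in the isolate at 0.1 alone points to its stock and is no reason to reject the reference.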